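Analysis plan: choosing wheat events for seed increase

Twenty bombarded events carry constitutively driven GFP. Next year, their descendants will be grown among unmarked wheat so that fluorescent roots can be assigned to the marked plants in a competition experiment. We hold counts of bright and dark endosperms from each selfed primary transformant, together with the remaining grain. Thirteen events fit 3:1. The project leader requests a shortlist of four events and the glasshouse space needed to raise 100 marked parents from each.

Primary criterion. Events will be ranked on measured agreement between endosperm and seedling. The existing counts cannot determine the shortlist, because even a 3:1 event with a constitutive promoter may express in endosperm alone. Multiplying it could lead us to assign its dark roots to unmarked neighbours.

Additional data. For each candidate, we will germinate embryo halves from 60 grains, including dark ones, and record fluorescence in both tissues (a), endosperm only (b), seedling only (c) or neither (d).

Ranking. We will favour high a/(a+b). Where b is zero, we will report 3/a as the approximate 95% upper failure limit. Each tissue will be tested against 1:1, 3:1 and 15:1, with rejection at chi-square above 3.84. Ratios will describe expressing loci only.

Space. Each chosen event requires 100 × (a+b)/a positive grains, plus a germination margin. We will not apply a flat allowance of one tenth, since that average has limited support and conceals complete failures.

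Confirmation. Parents will be selected on root fluorescence, and their progeny will be rechecked before the competition experiment.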